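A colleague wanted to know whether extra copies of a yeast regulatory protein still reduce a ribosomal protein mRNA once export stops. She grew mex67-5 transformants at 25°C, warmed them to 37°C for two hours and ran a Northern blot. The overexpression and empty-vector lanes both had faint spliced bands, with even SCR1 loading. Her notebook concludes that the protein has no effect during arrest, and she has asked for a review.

The blot cannot support that conclusion, because the control has almost no mature RNA to lose. Transcripts trapped in the nucleus can be degraded by the exosome, making an active regulator look like empty vector.

She should repeat the comparison in mex67-5 rrp6Δ, which lacks one of the exosome's nucleases, alongside wild type and each single mutant. She should also reconsider the two-hour incubation, since heat itself can lower ribosomal protein transcripts. Sampling empty-vector cells between 15 and 120 minutes will show when old cytoplasmic RNA has mostly decayed but the spliced band is still strong. She should take the earliest such point, with an hour as a first guess.

Repression is then one minus the overexpression-to-control ratio of SCR1-normalised spliced RNA, using matched samples. It should be compared with the value before warming.

This remedy has thin support and has not worked consistently between labs. She should check that the deletion restores the band, that overexpression lowers it, and that the RNA remains nuclear by in situ hybridisation. If it stays faint, another nuclease such as Rat1 may dominate.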